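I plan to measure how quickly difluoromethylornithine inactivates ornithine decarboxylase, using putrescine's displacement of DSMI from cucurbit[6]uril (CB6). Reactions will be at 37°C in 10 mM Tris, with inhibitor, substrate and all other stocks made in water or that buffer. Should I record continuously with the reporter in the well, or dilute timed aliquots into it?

An inhibitor added to a binding reporter does raise the question of what comes in with it. A carrier in huge excess can fill a site for which it has little affinity. With this reporter the usual offender is DMSO, which competes with DSMI for CB6. About 0.056% halves the signal, and a routine 0.5% nearly erases the window even with matched controls. That is why people dilute aliquots until DMSO is at most about 0.005%.

The competition needs that solvent to be present, though, and your stocks are all aqueous. Dilution would only cost you sensitivity and time points. Record continuously, with your normal uninhibited and enzyme-free wells at each dose. Start the reactions, read straight away, and follow how quickly each falling trace levels off relative to the uninhibited one.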